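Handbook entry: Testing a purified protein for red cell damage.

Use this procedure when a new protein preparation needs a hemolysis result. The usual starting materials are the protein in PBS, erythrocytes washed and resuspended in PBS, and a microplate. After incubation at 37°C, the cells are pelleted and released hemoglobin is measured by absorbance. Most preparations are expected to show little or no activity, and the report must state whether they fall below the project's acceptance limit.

The sample is the only protein added to these washed cells. Cells in plain PBS can lyse during incubation, and added protein can protect them. Subtracting a PBS reading can therefore erase real activity, which matters with limits of only 2–5%.

1. Prepare bovine serum albumin (BSA) in the sample's buffer at the same molarity as each dose. This is the essential control, because it gives the baseline comparable protection. Also match by mass if molecular weights differ greatly.
2. Run sample, BSA, buffer-only and full-lysis wells together, so that they share the same cells and handling.
3. Measure supernatant absorbance (A) at time zero and after incubation, to see how much background develops on the plate.
4. Calculate percent hemolysis as 100 × (A_sample − A_BSA) / (A_full − A_BSA). This makes the inert protein the zero.
5. Report buffer separately. If it reads above BSA, it is an unsuitable zero, and the gap as a fraction of full lysis approximates the error it would cause. A sample that equals buffer without a BSA control needs repeating.
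6. If BSA wells rise well above time zero, titrate the BSA, use fresher cells or shorten the incubation, because the control itself is unstable.
7. If you put carrier BSA in every well, also test without it, since albumin can bind and inhibit some lytic agents.
8. Confirm a small excess over BSA with a dose response and a second inert protein, an inactive mutant or a competing ligand. The sample may merely protect less well than albumin.

The choice of zero matters little when buffer and BSA agree, lysis far exceeds background, or serum or plasma is present. This practice rests on practical observation and known albumin effects. No optimal BSA concentration or typical error is established, so measure the gap with your own cells and plates.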